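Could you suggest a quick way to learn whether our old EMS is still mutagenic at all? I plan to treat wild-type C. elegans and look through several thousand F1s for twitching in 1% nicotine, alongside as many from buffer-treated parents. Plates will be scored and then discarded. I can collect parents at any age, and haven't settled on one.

You might be warned about spontaneous twitchers, but your buffer control accounts for those. Scoring a dominant trait straight after exposure raises a subtler issue. Lesions can wait several divisions before becoming mutations, so older parents probably give some F1s that are mutant only in part. Such animals may show a trait without passing it on, and anyone wanting lines from F1 picks should treat at about L2.

Some of your twitchers may well be like that. However, you won't breed from them, and a mutation induced in muscle precursors shows that the bottle works just as a germline mutation does.

Take the customary late L4s or young adults, give them 50 mM EMS for four hours, wash them and let them lay. A clear excess of twitchers over the control means that the EMS is active.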